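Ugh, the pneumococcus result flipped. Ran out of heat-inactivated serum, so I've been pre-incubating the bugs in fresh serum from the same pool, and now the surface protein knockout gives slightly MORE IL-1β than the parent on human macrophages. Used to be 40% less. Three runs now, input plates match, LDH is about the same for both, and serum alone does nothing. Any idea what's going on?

Active complement is the likeliest cause. Pneumococcal surface proteins such as PspA and PspC limit C3 deposition, so in fresh serum your knockout probably gets coated and eaten more than the parent. That extra uptake could outweigh its weaker stimulation per bacterium, even with matching inputs. But pneumococcal IL-1β may not depend on uptake, and opsonization can itself suppress release, so check the raw values to see whether the knockout rose or the parent fell.

1. Heat some of the same pool at 56°C for 30 minutes, and compare both strains in fresh, heated and no serum on the same donor's cells. If the 40% deficit returns with heating, you have tied the flip to the serum.
2. Measure uptake in parallel wells. Infect for 30 minutes, give gentamicin for 30 minutes, then wash, lyse in saponin and plate. Pneumococci die quickly inside macrophages, so confirm by inside/outside staining if the counts are low.
3. If knockout uptake is higher, try a few lower MOIs and compare IL-1β at matched uptake, or block uptake of both strains with cytochalasin D, verified by staining. Blame uptake only if matching restores the deficit or blocking lowers release. Otherwise, or if uptake is equal, suspect signaling and wash the bacteria after coating, since carried-over C5a can alter cytokine release.

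If heating doesn't restore the gap, look at what else changed, starting with the macrophage donors and bacterial stocks.

Go back to heat-inactivated serum to finish the original series, but keep these three runs as a separate condition. They may show that your protein also protects against complement.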